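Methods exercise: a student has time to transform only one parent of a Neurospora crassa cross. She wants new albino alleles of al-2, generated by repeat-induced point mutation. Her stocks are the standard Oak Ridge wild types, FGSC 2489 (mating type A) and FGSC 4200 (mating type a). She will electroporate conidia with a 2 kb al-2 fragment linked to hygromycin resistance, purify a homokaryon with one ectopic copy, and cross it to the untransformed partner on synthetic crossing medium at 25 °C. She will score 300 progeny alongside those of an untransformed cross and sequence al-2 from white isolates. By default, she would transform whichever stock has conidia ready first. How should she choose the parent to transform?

Repeat-induced point mutation needs a duplication within one haploid nucleus as it passes through the stage between fertilisation and nuclear fusion. An ectopic fragment plus the resident al-2 provides that in either stock. The partner needs no duplication, so transforming only one parent is enough.

Could mating type or background matter? The process operates in both A and a nuclei, and these are closely related standard wild types from the background in which it is routinely used. Either can serve as female or male, and both parental nuclei go through the same premeiotic divisions, so the direction of the cross does not force her choice.

Next I consider yield. An identical 2 kb repeat is well above the minimum of a few hundred base pairs. Unlinked copies are hit less reliably than tandem ones, and only half the progeny inherit al-2 from the transformed parent. Still, even if just 10% of those alleles were inactivated, I would expect about 15 albinos among 300. That arithmetic is the same for either parent, and purifying a homokaryon prevents dilution by untransformed nuclei.

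What about silencing? The unpaired ectopic copy could silence al-2 during meiosis, but carotenoids are not needed to make ascospores, whose dark pigment is melanin. Vegetative quelling could make an isolate pale without mutating it, but that risk applies to both stocks, and sequencing the resident gene distinguishes it from a new allele. The untransformed cross shows the background frequency of white progeny.

Finally, al-2 lies on the same chromosome as mating type. Any linkage would only influence which mating type the new alleles come with, and she has no stated need for either.

Nothing here favours one parent enough to justify waiting. She should transform whichever stock has conidia ready first and carry on as planned.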